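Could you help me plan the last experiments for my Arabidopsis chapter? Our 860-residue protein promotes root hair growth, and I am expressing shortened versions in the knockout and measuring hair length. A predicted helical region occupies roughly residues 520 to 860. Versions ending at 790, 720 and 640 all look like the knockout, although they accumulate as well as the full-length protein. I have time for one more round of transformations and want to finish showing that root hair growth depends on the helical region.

Spend that round mainly on versions that end near residue 520. Your present proteins retain about 270, 200 and 120 residues of the helical region. An unfinished helical fold may stick to the rest of the protein or misdirect it while accumulating perfectly well. Because all three could share that defect, they do not confirm one another, and cutting away the leftover helices might bring rescue back.

First, compare the structure prediction with an alignment of plant homologs to locate the linker before the helices. If it lies where you expect, build versions ending at about 505, 515 and 525. Also build the helical region alone, so that you have both halves. Transform full-length and empty-vector controls alongside them.

Next, check protein levels and measure enough roots to tell slight rescue from none. Subtract the empty-vector mean from each line's mean hair length, divide by the difference between the full-length and empty-vector means, and multiply by 100. Graph these values against the last residue retained, including your old lines, and watch for an upturn near 520. Keep lines with odd localization in the analysis, because some protein may still reach its site of action.

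Then verify any rescue in independent transformants. Put the three inactive versions into wild-type plants too. Shorter hairs would suggest dominant interference, while normal hairs would leave open that the fragment harms only the molecule carrying it.

Even partial rescue would mean that the protein can promote hair growth without the helices, at the reduced level you measure. They could still matter in other tissues. I cannot predict whether you will see this. If all three new endpoints fail at normal abundance, your claim is stronger, especially with partner binding to show that the remainder folds. The follow-up would then be short alanine replacements of conserved residues in the intact protein.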